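A hasty reader of a Pichia colony blot might decide that methanol does nothing to the yeast's methanol-inducible promoter, since a strong secretor can stain equally darkly with and without it. Probably the uninduced promoter leaks, protein collects on the membrane, and the stain saturates. Any readout that accumulates a product can make a nearly inactive gene look fully active.

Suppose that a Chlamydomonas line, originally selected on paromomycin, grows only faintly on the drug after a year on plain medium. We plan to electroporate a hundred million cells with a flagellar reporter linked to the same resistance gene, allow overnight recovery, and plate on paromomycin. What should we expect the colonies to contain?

This plan also needs a diminished gene to count for nothing. The old resistance gene corresponds to the leaky promoter, and days of colony growth to the darkening membrane: a barely protected cell may eventually look like any other survivor. We should therefore suspect that many colonies will lack the reporter. Transformation would be overestimated, and a sound construct might be blamed for their lack of signal.

Unlike the yeast's promoter, however, a silenced marker may shut down completely in some lines. In Phytophthora sojae, a recipient that has lost all nptII transcript and G418 resistance can be selected again with fresh nptII, although the old DNA remains. A partly silenced recipient gives many false positives.

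Whether the alga allows such reuse needs testing. Seek a subclone with no growth on the drug and no marker transcript by RT-PCR. Electroporate it without DNA, plate the full cell number, and require no colonies despite good recovery on plain medium. If no subclone passes, change markers.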